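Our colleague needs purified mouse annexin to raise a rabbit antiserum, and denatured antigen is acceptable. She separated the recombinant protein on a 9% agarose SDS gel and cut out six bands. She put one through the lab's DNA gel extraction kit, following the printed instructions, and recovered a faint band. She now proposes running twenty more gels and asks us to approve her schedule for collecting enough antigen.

Change the extraction before scaling up, above all by adding fresh DTT or β-mercaptoethanol to about 1% before the slices are heated. With the DNA procedure, protein appears to bind the silica and then refuse to elute, perhaps because hot, oxidizing conditions crosslink it. Extra gels would feed the same loss, and reducing agent supplied only at elution will not repair it.

She should combine each 100 µL of gel with 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, making 5 M and 1 M respectively. The reductant goes in next. Acidifying to just under pH 5 helps a little, chiefly below 25 kDa. She should warm the mixture only until it dissolves, load the column in portions, rinse with absolute ethanol, and elute in 0.1% SDS, 20 mM Tris, pH 8. Watery rinses strip the protein off.

The size of the improvement is not well established, so she should extract a known amount with and without reductant, compare the bands with dilutions of the input, and base her schedule on that yield.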